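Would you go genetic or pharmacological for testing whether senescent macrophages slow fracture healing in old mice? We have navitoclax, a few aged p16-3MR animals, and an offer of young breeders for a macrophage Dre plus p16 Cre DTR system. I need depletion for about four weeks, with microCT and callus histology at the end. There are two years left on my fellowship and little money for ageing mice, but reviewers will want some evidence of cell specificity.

I'd go pharmacological, with the aged p16-3MR mice as supporting evidence. Breeding three alleles together will take six to nine months, and ageing them another eighteen, so the DTR system would outlast your fellowship.

Get 18 to 22 month old wild-types from an ageing colony or colleagues' surplus, aiming for 10 to 12 per group plus losses. A usual navitoclax dose is 50 mg/kg daily by gavage in 10% ethanol, 30% PEG 400 and 60% Phosal 50 PG. I'd give two five to seven day cycles across the four weeks, starting several days after fracture because it drops platelets. Pilot it first with platelet counts, and scan the opposite limb, as it can harm osteoprogenitors and trabecular bone in aged mice. If it's poorly tolerated, switch to intermittent dasatinib at 5 mg/kg plus quercetin at 50 mg/kg.

Neither drug treatment nor 3MR is macrophage-specific. To address that, take a small cohort at day 10 to 14, sort callus macrophages and stromal cells, and show which lose senescence markers. Use p21, DNA damage foci and lamin B1 loss alongside p16, because ordinary activated macrophages can express p16 and senescence-associated beta-galactosidase.

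With only a few 3MR mice, I'd use them as marrow donors, since one supplies several recipients. Allow eight weeks for engraftment, then compare vehicle with ganciclovir at 25 mg/kg daily in five-day cycles, including wild-type marrow recipients on ganciclovir. That narrows killing to blood-derived cells, though irradiation itself affects healing. Confirm transgene expression and killing in their macrophages first, as 3MR can be weak. If chimeras cost too much, transfer sorted aged versus young macrophages into young fractures.

I'd take the breeders only for your next grant, or if someone else will age them. Four weeks of DT would need single-driver controls, above all macrophage Dre plus DTR littermates on identical injections, since Dre leaves ordinary macrophages behind just one stop that may leak. For this paper, claim that senescent cell clearance affects healing, with macrophages implicated as far as your data allow.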